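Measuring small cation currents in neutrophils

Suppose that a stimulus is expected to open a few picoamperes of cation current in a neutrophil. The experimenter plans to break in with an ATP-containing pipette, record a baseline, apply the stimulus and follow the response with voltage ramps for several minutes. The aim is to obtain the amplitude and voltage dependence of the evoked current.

Subtracting the baseline would credit the stimulus with anion current that develops on its own. This "swelling-activated" current grows after break-in even in a slightly hypertonic bath. In chloride, expect tens of picoamperes or more near +100 mV within five minutes. Gluconate also carries it, with about one-sixth of chloride's permeability.

The best protection is amphotericin perforated patch, where the anion current stays essentially absent. However, you cannot deliver chelators or messengers through the pipette, and NADPH oxidase often activates spontaneously, adding a depolarising current.

When dialysis is essential, replace bath chloride and most pipette chloride with gluconate. Hold pipette ionic strength at 154 mM, because lowering it to one-third roughly quadruples the anion current. Add 100 µM NPPB to the bath, and confirm that it spares the cation current. This dose inhibits the anion current in chloride, while its use in gluconate rests on bench experience.

Choose perforated patch by default, and gluconate with NPPB whenever the pipette must supply something to the cell.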